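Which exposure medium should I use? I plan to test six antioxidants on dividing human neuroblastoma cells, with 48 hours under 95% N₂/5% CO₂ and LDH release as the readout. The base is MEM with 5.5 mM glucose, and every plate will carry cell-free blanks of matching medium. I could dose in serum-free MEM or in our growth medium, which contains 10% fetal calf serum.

Best answer: Most people would worry about the LDH in serum, but your blanks let you subtract that.

What matters more is that your options leave the cells working at different rates. A shortage does harm when consumption outruns supply, so idle cells may survive what kills busy ones. Here glycolysis still supplies some ATP, while serum drives costly protein synthesis. That is probably why withdrawing serum can nearly abolish hypoxic injury in neuroblastoma cells, which would leave your antioxidants nothing to prevent.

Use the growth medium, with its full 10% serum. Equilibrate it under your gas for about 15 hours and add it, with compound or vehicle, just before hypoxia.

The effect is known from one line and other labs' results are mixed, so first run hypoxia and normoxia, with and without serum, for 24, 48 and 72 hours. Pick conditions giving clear but incomplete injury.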